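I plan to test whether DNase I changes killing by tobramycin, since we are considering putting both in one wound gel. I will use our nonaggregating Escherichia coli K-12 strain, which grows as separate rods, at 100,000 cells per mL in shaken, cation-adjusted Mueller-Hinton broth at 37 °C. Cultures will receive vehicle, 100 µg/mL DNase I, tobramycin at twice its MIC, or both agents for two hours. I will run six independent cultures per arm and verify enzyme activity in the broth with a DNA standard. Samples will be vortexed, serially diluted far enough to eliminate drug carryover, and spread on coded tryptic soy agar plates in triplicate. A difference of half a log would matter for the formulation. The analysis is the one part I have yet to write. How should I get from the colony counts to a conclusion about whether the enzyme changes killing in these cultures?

A colony stands for one surviving cell only if the cells are separate. DNase could raise counts by breaking up clumps and so appear to protect against tobramycin, but this strain grows as single rods, and the cultures are dilute, shaken and vortexed. I can reasonably read colonies as survivors. Dilution deals with carryover, and the DNA standard will tell me whether a null result merely reflects inactive enzyme.

The depth of killing at two hours matters more. Tobramycin can act quickly, and once the plates are nearly empty, further killing becomes invisible. If I spread 100 µL of a tenfold dilution on each of three plates, 1,000 survivors per mL gives about thirty colonies in total. That leaves roughly two logs of well-measured killing from my inoculum. Twice the MIC is a modest exposure, so I expect usable counts, though I am only moderately sure. I will treat empty plates as below detection, since two arms at that limit would say nothing about equivalence.

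DNase might also alter growth by itself, which would confuse a simple comparison of the two tobramycin arms. The enzyme-only arm lets me subtract that effect, so the ordinary factorial analysis fits.

I will pool each set of triplicate plates into one CFU per mL value and take its base-ten logarithm, giving six observations per arm. Then I will fit a two-way model with tobramycin, DNase and their interaction, allowing greater variance in the drug arms. The quantity I want is the log reduction from DNase alone to both agents, minus the log reduction from vehicle to tobramycin alone. Positive values mean the enzyme improves killing.

I will report that difference with its 95% confidence interval. An interval excluding zero supports a change, and one lying wholly beyond half a log in either direction shows a change that matters. An interval wholly within half a log either side of zero rules out an important effect in these broth cultures, while one crossing a half-log boundary leaves its importance unresolved.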